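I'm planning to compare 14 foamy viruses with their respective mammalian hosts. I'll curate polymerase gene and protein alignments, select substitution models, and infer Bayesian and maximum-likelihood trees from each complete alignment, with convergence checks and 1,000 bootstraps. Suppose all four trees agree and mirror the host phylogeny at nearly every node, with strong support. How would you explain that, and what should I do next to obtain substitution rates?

Let's put the two trees side by side and ask whether our handling of the sequences could have made them match. Curation removes ambiguous columns, but it also removes fast-changing sites. Translation reduces saturation, but hides synonymous changes. Substitution models correct for repeated hits, but can undercorrect deep branches. These steps affect branch lengths, yet none knows the host tree, so they are very unlikely to manufacture nearly complete congruence.

Using each alignment whole also forces one history onto every site. Recombination could violate that, and our four trees would not provide independent protection because they share the same gene. To overturn the interpretation, however, large segments would have to have moved between viruses of distant hosts. That would tend to weaken support or disrupt the host pattern, and we see little of either. Exchange within a host species would barely affect these deep branches. A quick recombination screen is sensible before dating, but we should expect little change.

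Preferential switching between related hosts can also mimic co-speciation, but reproducing nearly every node that way is a much less economical explanation.

We would therefore explain the result as long-term co-speciation, with any mismatches being candidate host switches or lineage sorting. Next we confirm the congruence by reconciliation, check that viral divergence increases with host divergence time, and assign published host dates, with their uncertainties, to the matching nodes only. Dividing node-to-tip substitutions per site by age, or fitting a calibrated relaxed clock, gives long-term rates, which we should report with their timescales.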